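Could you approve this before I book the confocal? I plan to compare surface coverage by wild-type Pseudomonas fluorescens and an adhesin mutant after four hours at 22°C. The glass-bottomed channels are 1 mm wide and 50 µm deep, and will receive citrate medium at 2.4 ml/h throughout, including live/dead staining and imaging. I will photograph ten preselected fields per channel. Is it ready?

You are treating presence on the glass as evidence of attachment. That fails when unattached material can stay beside attached material, because an image records both. In a roomy flow cell, your pump setting would give only about 1 mPa of wall shear, letting settled cells linger and making a poor adherer look better than it is.

Your channels are very shallow, however, and shear rises with the inverse square of depth. Using 6μQ/(wh²), with the viscosity of water, I get about 1.6 Pa, over a thousand times more. Cells merely resting there will be swept away, so those that stay put are holding on.

The faster flush that a deep channel needs before imaging would therefore add nothing here. Run both strains as planned, and report their coverage and staining along with the shear.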